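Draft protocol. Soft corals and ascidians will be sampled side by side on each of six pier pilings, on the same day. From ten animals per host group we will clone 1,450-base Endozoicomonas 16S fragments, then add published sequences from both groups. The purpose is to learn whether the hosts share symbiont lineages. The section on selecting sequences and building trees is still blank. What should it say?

Comments. Location could masquerade as a host effect, but paired sampling prevents that.

Less visible is the assumption that different sequences mean different bacteria. With any multicopy marker, some variation may lie inside a single genome, and a pooled tree can display it as separate lineages. Should the ascidian libraries catch mainly one variant and the coral libraries another, you would report no sharing where sharing exists. Conversely, grouping by variant could mix up distinct symbionts.

Endozoicomonas can have paralogs this divergent, and clones alone can't distinguish them from coexisting strains. Fill in the section like this.

1. Obtain separate 16S copies from complete genomes, and identify recurring blocks that differ within strains.
2. Assign your clones and the published sequences to types by those blocks, omitting uncertain cases.
3. Retain one type per analysis. About a third of sequences may fall outside the leading type, so record what each host loses.
4. Realign and run Bayesian, parsimony and maximum-likelihood inference. Be prepared for conflict over as many as two-thirds of splits.
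5. Judge host specificity from the strict consensus, preferring clades represented in several animals and on several pilings.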